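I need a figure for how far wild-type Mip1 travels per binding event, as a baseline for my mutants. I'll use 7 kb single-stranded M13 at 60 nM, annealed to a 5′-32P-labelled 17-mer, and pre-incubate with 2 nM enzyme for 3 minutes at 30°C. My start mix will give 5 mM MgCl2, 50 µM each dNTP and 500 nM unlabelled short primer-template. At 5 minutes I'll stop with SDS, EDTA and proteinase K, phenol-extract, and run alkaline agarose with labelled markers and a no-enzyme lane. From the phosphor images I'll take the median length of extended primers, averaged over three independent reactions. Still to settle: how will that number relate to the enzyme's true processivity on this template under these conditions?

We need each extended primer to record one binding event, so let's follow an enzyme after it falls off. It faces 500 nM trap and about 60 nM labelled primer-template, assuming the M13 is mostly primed. On a simple count, it returns to M13 roughly one time in ten, and perhaps more often because of all that single-stranded DNA. Over five minutes, the trap will leak.

But which primer does it find? With 2 nM enzyme, the first round extends at most about 3% of them. A returning enzyme nearly always picks an unused primer and gives us another valid single run. Even if recycling eventually extends 10% of the primers, only roughly 5% of products will have been extended twice, which barely moves the median. The substrate excess protects us even when the trap is imperfect.

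Could we cut runs short? At a rough rate of tens of nucleotides per second, five minutes allows several kilobases or more. The 7 kb template limit alters the median only if about half the enzymes reach it, which would appear as a full-length pile-up. Hairpins may prompt dissociation, but that is part of processivity on this template.

Does the image favour long products? Each molecule carries one 5′ label, so signal counts molecules regardless of length. We just need to include the short products while excluding unextended primer.

So the number should be a good estimate of true median processivity under these conditions. We take the position that divides the background-subtracted product signal in half, convert it using the markers, and subtract 17 nucleotides. Confirm from the same lanes that most primer remains unused, and report the figure as a median, since for roughly exponential run lengths the mean is about 1.4 times larger.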